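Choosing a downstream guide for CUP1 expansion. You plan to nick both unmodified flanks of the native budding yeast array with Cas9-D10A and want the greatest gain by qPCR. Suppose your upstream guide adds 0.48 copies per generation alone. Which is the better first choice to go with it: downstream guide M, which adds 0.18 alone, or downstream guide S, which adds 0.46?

Start with M, and run S beside it. Adding the solo figures favors S, but that arithmetic is unreliable at this locus. Two strong guides can deliver less than their sum, although more than either alone, and a strong guide with a moderate partner can be two to three times as fast as the strong pair. The benefit belongs to specific pairs, whose sequences and nick sites differ too, so M's solo figure does not guarantee it.

To settle the choice, put both pairs, the three individual guides and a non-targeting control into the strain you will actually expand. If you have a nearly inactive downstream guide, try that as a third partner, with its own solo culture. Induce three cultures of each for three days, with 10 nM β-estradiol if your nickase is estradiol-inducible. Divide the qPCR increase in copy number by the number of doublings.

Continue with M, or the third partner, if it gives the highest rate. Choose S if it equals or exceeds them.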